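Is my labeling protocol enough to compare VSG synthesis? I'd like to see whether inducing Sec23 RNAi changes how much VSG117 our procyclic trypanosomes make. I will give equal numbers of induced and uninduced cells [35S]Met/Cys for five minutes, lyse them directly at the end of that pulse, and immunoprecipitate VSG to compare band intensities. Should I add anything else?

Your protocol is fine for this question. These lines cause trouble when you measure transport with a chase started by dilution alone. The VSG signal then swells for about half an hour and hides precursor loss, which is why both cultures get cycloheximide when such a chase begins.

You are lysing as soon as labeling ends, so there is no chase during which the signal could grow. Incorporation during the pulse is exactly what you want to measure. Match the pulse times, keep the bands within the detector's linear range, and run it as written.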